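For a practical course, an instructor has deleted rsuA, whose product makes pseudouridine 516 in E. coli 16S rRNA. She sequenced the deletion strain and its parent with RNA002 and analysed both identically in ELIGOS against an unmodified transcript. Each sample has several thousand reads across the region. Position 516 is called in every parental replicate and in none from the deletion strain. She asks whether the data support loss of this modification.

The answer follows from what produces a call. A modification alters the current as RNA passes through the pore, and the basecaller may then make extra errors. Some modified sites produce too few extra errors to be called even in wild type, and their absence from a mutant's list means nothing. Here, however, the only site in question is called in every parental replicate. The ordinary reading applies, and the vanished call is evidence of lost or reduced modification.

The usual calculation can be built up in five steps.

First, let e be the fraction of native reads with an error at the position, and let u be that fraction in the unmodified transcript. The respective odds of an error are e/(1 − e) and u/(1 − u), which gives

odds ratio = [e/(1 − e)] / [u/(1 − u)].

Second, apply the same cutoffs to both strains. An odds ratio of 2.5 or more with an adjusted P of 0.00001 or less is a reasonable start. Performance is uneven across laboratories, so anyone repeating the exercise should check their own parental calls.

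Third, because the pore senses several bases together, read the output for about five nucleotides on each side of 516. Neighbouring errors caused by this pseudouridine should fade along with it.

Fourth, removing the modification should bring e down to u and the odds ratio to about one. A value between one and the parental ratio would suggest some remaining modification, while a nearly parental value would point to a cutoff effect. The relationship is only semiquantitative.

Fifth, connect the result to the genotype by verifying the deletion in the normal way. Complementation and a site-specific pseudouridine assay would provide independent confirmation.

If the deletion strain's error rate matches the transcript's, she can tell the class that the data support loss of pseudouridine 516.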